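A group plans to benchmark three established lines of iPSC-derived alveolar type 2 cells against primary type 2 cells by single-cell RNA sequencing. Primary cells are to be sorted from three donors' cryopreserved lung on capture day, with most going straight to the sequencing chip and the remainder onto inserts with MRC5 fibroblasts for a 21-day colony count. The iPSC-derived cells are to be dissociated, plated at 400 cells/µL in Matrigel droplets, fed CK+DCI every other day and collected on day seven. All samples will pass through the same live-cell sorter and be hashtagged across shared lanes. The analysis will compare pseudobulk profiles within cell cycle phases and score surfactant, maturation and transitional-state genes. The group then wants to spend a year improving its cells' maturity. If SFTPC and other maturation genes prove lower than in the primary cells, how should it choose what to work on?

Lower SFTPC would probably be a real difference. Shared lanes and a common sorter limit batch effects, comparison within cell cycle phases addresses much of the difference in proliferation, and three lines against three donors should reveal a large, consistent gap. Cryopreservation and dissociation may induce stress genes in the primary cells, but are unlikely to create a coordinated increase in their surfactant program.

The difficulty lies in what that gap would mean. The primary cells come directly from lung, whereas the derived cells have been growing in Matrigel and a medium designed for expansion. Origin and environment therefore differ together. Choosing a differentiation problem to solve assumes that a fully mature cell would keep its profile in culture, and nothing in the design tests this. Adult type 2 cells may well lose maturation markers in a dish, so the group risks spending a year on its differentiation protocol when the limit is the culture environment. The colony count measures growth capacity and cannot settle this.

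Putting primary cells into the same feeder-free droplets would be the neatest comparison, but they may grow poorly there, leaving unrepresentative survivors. Before forcing the two populations into any shared condition, it is worth asking which cells the year is meant to improve. They are the derived cells as grown in feeder-free droplets, and those are exactly what will be sequenced. MRC5 appears only in a separate primary-cell colony count, so it cannot have shaped either profile. Moving the derived cells onto fibroblasts would add signals that might change their identity and would measure a different culture.

I would therefore keep the design and treat a consistent shortfall as a real feature of these cultures. The group should give priority to surfactant and maturation programs that are substantially lower in every line than in every donor, after matching cell cycle phase, and leave single-line oddities aside. Since the environment could be responsible for some of that shortfall, the sensible order is to test culture conditions first, where results come within weeks. Work on differentiation can then be directed at whichever shared deficits persist.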